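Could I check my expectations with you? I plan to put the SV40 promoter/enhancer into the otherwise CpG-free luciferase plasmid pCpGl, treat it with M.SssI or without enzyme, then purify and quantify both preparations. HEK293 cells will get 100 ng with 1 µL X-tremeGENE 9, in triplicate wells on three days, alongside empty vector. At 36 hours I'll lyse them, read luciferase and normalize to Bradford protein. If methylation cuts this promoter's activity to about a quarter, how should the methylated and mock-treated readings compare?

The backbone and luciferase gene have no CpGs, so M.SssI can only methylate the SV40 insert. Any effect on transcription should therefore come from that promoter/enhancer, and light output should roughly follow it.

Bradford protein corrects for the amount of cell material but not for plasmid delivery, so I wonder whether the methylated wells could simply end up with fewer copies. To mimic your effect, methylation would have to remove about three quarters of the delivered DNA. Yet a few dozen methyl groups at most, on a plasmid of several kilobases, leave its charge and size essentially unchanged, and it should complex with X-tremeGENE just as well. Both preparations are purified and quantified alike, and 36 hours gives little scope for differences in persistence. Ordinary transfection scatter should average out across your wells and days.

So, after subtracting the empty-vector background, expect the methylated plasmid to give about 25% of the mock-treated luciferase per microgram of protein, a roughly fourfold drop on each day.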